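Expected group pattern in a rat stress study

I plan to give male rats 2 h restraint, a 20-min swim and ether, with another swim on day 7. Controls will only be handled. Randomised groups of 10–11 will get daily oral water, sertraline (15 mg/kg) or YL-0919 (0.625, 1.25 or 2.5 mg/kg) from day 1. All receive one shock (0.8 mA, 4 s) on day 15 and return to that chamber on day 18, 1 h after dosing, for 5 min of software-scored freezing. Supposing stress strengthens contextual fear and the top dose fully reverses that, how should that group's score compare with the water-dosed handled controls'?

Freezing software counts the time during which movement falls below a threshold. A rat returned to a chamber where it was shocked freezes according to how strongly it fears that context. Your handled controls are also shocked, so their score represents ordinary conditioned fear, and any stress effect adds to it.

Could a general change in movement distort that comparison? The stress would have to leave rats nearly motionless eleven days after the last swim, or the drug would have to be appreciably sedating or stimulating at testing. Freezing requires almost complete immobility, so modest differences in exploration contribute little. Acute fatigue and ether effects will be long gone, and marked motor effects are unlikely with repeated, modest doses of these serotonergic antidepressants.

With full reversal, the 2.5 mg/kg YL-0919 group should therefore freeze about as much as the water-dosed handled controls, and both should freeze less than the water-dosed stressed rats. Expect the two means to match within sampling variation and stay above zero, because the normal memory of the shock remains.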